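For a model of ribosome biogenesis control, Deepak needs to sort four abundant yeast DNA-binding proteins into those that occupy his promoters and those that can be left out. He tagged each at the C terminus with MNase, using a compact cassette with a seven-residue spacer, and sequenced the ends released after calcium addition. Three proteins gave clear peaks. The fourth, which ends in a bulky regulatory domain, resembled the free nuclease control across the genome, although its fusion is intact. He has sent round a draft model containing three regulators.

Most people would digest the fourth strain for longer and, if nothing appeared, drop the protein. Longer digestion mostly adds background, however, and a track that is flat everywhere does not establish that these promoters are unbound. The regulatory domain may keep the tagged end so far from DNA that seven residues cannot bridge the gap. Success with the other proteins is no guarantee, since each presents its terminus differently.

Deepak should mark this regulator as undetermined and retag it with the standard linker of roughly 33 residues, keeping the triple FLAG. He is unlikely to sacrifice resolution, as short spacers do not reliably narrow cutting. He should also consider tagging the other end if it lies nearer the binding domain.

Next he should compare old and new strains on a gel, looking for a calcium-dependent smear by about 2.5 minutes that free MNase barely produces. This check matters because the reach explanation is only an inference from a few factors. Once a fusion cuts known targets in a 10–60 second series, its control-subtracted signal can decide whether the protein belongs in the model.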